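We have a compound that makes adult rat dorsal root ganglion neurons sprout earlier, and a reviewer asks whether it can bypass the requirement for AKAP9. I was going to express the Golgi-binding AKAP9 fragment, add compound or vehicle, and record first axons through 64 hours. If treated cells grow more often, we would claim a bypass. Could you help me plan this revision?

Change the perturbation first. The fragment erodes viability beyond short, 24–36-hour assays, so a compound that merely kept neurons alive could look like a bypass.

Before plating, deliver membrane GFP plus BFP-marked Cas9 with either an AKAP9 guide or a non-targeting guide. Knockout is fast enough to suppress initiation throughout your recording. Give each group compound or vehicle, and confirm AKAP9 loss at 48 hours under both treatments. Compare initiation among viable, initially axonless, BFP-positive neurons, reporting deaths separately. Restored sprouting supports a bypass only if depletion holds and survival is comparable.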